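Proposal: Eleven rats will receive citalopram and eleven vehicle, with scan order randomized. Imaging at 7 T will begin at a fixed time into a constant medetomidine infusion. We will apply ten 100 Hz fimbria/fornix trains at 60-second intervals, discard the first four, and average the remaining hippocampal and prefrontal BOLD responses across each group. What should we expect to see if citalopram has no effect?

Review: Drifting sedation would be the customary concern, but fixed timing and randomized order keep it from favouring either group. I would look instead at the assumption that dropping early trials leaves all subjects equivalent. If an initial stimulus changes some of them persistently, deleting it removes the evidence while leaving the change. Two identically treated groups can then differ simply in their makeup.

With this stimulation, approximately half of sessions begin with a hippocampal response that long outlasts the train, probably a sign of afterdischarges. Late hippocampal responses are larger in those sessions, whereas prefrontal activation can be weaker. Expect a broad spread, therefore, and means that may well disagree. With eleven rats per group, chance imbalance typically shifts the difference by about a fifth of the gap between the two kinds of session, in either direction. An inactive drug could appear to boost the hippocampus while damping the cortex.

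Please keep train one and use it for classification. Normalize each hippocampal trace to its initial baseline, preserve slow elevations, and have someone unaware of treatment separate prompt from delayed recovery. Use that label for both regions. Then average trains five to ten per animal, each against the 12 seconds before it, and compare citalopram with vehicle within a class. An inactive drug should leave only sampling noise there. Give the class counts and the unsplit comparison as well, because groups this small cannot exclude a drug effect on class membership.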